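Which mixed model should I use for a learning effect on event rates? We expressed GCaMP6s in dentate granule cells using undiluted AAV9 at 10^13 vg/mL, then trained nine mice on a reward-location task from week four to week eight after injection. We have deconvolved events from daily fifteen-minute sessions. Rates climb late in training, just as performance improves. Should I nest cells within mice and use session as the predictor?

Nesting is sensible, but session also measures time since injection, and no model can separate the two in this design. That much GCaMP6s can make granule cells hyperexcitable and produce generalized seizures, most often at weeks six to eight. Your rise could come from the indicator.

Go back to the raw fluorescence and average across the field. Look for huge events that creep up, jump, remain high and then fall. Report any mice showing them and fit those separately. Fifteen minutes a day cannot clear the others, and neither can normal behavior months later.

To support a learning claim, repeat with GCaMP6f, which misses more small transients but is much less prone to this problem. Use the lowest workable dose from a full-length pilot with implants. Evidence here is sparse, so verify the preparation with weekly 24–48-hour EEG, EMG and video alongside GFP controls.

Include untrained mice injected on the same schedule. Then fit training group, time since injection and their interaction, with cells nested in mice. The interaction tests your hypothesis.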